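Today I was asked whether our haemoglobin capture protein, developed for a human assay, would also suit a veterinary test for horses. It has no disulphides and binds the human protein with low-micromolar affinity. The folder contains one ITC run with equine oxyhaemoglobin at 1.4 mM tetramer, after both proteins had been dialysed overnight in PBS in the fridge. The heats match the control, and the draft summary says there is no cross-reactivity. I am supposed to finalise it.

I cannot call this a species difference yet. Oxyhaemoglobin kept above about 1 mM overnight with no reductant can lose binding even in a fridge. The probable explanation is that autoxidation releases superoxide and peroxide, which attack the contact residues. That mechanism is unproven, and I do not know that horse haemoglobin behaves this way, so I need controls. Its spectrum cannot show side-chain damage, and reducing the old samples may come too late.

1. I will obtain fresh lots of both proteins and dialyse them overnight at 4 °C against excess PBS with 1 mM β-mercaptoethanol, adding 70 μL of neat liquid per litre just beforehand. This is the change that matters most. I will save the dialysate for dilutions and blanks.

2. I will load about 1.3 mM tetramer, equivalent to 5.2 mM haem, and make 2 μL injections into 130–200 μM capture protein at 25 °C.

3. I will subtract an entire haemoglobin-into-dialysate series, since tetramers split on dilution and contribute their own heat. If each αβ dimer takes one capture protein, the fit should give 0.5 tetramers per partner.

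4. For a cross-check that avoids concentrated storage, I will gel-filter fresh proteins into the same buffer and straight away titrate 600–800 μM capture protein into 20–40 μM haemoglobin, subtracting a capture-protein-into-buffer run. This can work without reductant. I expect only rough agreement between directions, and solubility may keep me from reaching saturation.

5. I will test a known binder of horse haemoglobin against the original and protected preparations. If only the protected one binds, the handling was responsible.

6. If the capture protein still gives nothing, I will then try another temperature in case the enthalpy is near zero. I will also run a pull-down or NMR, because weak binding can hide beneath the dissociation background.

Until then, the summary will say that cross-reactivity is undetermined.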